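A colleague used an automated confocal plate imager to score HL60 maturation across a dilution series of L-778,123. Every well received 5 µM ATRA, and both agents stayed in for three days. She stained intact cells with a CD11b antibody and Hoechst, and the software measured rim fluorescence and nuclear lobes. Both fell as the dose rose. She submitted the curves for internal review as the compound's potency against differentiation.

These curves measure surface display and nuclear shape, and cannot yet be read as potency against differentiation. L-778,123 suppresses both features while granulocytic genes are strongly induced. A camera is misled just as a flow cytometer is, because the antibody only sees CD11b that has reached the surface. Impaired trafficking is the likely cause, although that is unproven.

Repeat the plate with wells for RNA, adding untreated and compound-only controls. Quantify ITGAM, ITGB2 and JAML by RT-qPCR on Day 3, normalizing to a reference verified as stable and then to untreated cells. Wherever the panel clearly exceeds both controls and tracks ATRA alone, the program is proceeding, whatever the images show.

On a sister plate, wash away both agents after 24 hours, then test surface staining and respiratory burst on Day 3. Their appearance supplies the functional evidence that RNA lacks. Remove lobe count from the maturation score, since nuclei stay round even after washout. Describe a dose as blocking only if its surviving cells also lack transcript induction.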